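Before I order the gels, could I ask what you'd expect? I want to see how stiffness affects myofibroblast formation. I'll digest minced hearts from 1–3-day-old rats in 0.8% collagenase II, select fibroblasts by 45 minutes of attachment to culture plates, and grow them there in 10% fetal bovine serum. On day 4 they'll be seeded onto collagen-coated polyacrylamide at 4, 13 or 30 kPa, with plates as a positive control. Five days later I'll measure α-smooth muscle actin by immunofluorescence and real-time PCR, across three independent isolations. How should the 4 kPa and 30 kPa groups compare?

I'd expect more α-smooth muscle actin at 30 kPa than at 4 kPa, with more cells showing it in stress fibres and probably higher mRNA too. The 13 kPa group should fall between them, and the plates should be at or above the 30 kPa level.

A stiff gel lets fibroblasts spread and build tension, which drives MRTF-A and YAP into the nucleus and promotes the myofibroblast programme. At 4 kPa they should stay smaller, with weaker, more diffuse staining.

I do wonder about those first four days on plastic, since that will start activating them. To erase your comparison, though, it would have to lock them into that state, and lasting mechanical memory is mainly a concern after weeks or repeated passages on rigid surfaces. Yours are freshly isolated, all groups share the same start, and five days on the gels is enough for stress fibres to remodel and transcript levels to adjust. Some positive cells will remain at 4 kPa, but the difference should come through. I'd order the gels.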